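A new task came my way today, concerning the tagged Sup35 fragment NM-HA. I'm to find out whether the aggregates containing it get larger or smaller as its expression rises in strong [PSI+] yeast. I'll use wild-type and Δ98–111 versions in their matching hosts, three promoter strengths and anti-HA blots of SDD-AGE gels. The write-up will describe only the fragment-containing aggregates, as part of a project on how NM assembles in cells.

Is NM-HA a problem here? It would be if I wanted the deletion's effect on aggregates of full-length Sup35 alone, because the matching fragment hides that slight enlargement. But my subject is the fragment, and my write-up covers only material that contains it. Whatever NM-HA does to those aggregates is part of what I'm measuring, and anti-HA follows exactly the right population. I'll run the promoter series side by side, repeat it with independent cultures, and report the smear positions as sizes of NM-HA-containing aggregates, just as proposed.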